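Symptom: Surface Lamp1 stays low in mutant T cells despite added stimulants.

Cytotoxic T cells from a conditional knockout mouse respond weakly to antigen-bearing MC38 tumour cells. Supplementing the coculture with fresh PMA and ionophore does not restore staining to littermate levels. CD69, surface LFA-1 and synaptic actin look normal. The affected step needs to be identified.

Possible causes: Adhesion, integrin force transmission, granule delivery or fusion may be impaired. Do not assume a granule fault. The stimulants bypass TCR signalling, but strong secretion still requires integrin contact. Defects in that contact can spare all these markers and centrosome polarisation.

Action: Add target-free wells containing 10 ng/mL PMA and 1 µM A23187, plus unstimulated wells. At 90 minutes, subtract drugs-only Lamp1 from drugs-plus-target Lamp1 for each genotype.

- If only the difference falls, count conjugates by flow as a share of all T cells. Test whether ICAM-1 boosts secretion when it shares a bead with peptide-MHC. Follow abnormalities with ICAM-1 adhesion assays and DNA tension probes.
- If the drugs-only response falls while littermate cells clearly exceed background, suspect secretion. Examine granules once contact proves intact.

Cautions: Stain the tumour cells for ICAM-1. Targets lacking it may engage other integrins, so ineffective LFA-1 blockade does not clear adhesion. Not every lab sees the same behaviour, so verify it in littermate cells using 10 µg/mL blocking antibody against an isotype control.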